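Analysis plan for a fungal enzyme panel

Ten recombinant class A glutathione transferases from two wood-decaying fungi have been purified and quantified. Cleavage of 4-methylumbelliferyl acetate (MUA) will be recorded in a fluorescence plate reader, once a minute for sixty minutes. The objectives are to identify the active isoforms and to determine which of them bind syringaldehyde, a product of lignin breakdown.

Each isoform will receive two independent activity calls, one without glutathione and one with 5 mM. Requiring glutathione dependence would undercount usable enzymes, because this class can cleave MUA slowly unaided, and glutathione may either accelerate or suppress the reaction.

Wells will contain 2 µM enzyme and 200 µM MUA at pH 8.0. Net rate will be the initial slope minus that of an enzyme-free blank with identical glutathione content. A clearly positive value in either arm will qualify an isoform, provided product exceeds enzyme concentration and a mock purification cannot explain it.

We will fit kcat and Km in both arms over 10 to 800 µM MUA, since simultaneous increases can cancel at one concentration. Apparent suppression will prompt a glutathione titration to exclude a weak signal buried in the higher blank.

Syringaldehyde binding will be estimated from inhibition in the glutathione-free arm, corrected for quenching and including suppressed isoforms. Competition between glutathione and MUA will be reported as suggesting overlapping sites, which kinetics alone cannot prove.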